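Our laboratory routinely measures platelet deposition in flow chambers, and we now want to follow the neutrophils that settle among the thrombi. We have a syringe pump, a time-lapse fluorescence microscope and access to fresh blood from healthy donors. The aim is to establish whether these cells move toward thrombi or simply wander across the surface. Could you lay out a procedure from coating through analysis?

Most people would first grow thrombi and then change to buffer, gaining a clear view of targets that hold their shape. Unfortunately, this slows healthy neutrophils and erases their upstream preference, even with calcium and magnesium present. Pausing the pump does the same. Growing thrombi probably shed attractants that flow draws into plumes, although these have been modeled rather than measured. Build your procedure around uninterrupted whole blood perfusion.

1. Coat with 0.2 mg/mL fibrillar collagen. Fibrinogen, fibronectin and von Willebrand factor are unsuitable replacements.
2. Collect blood into hirudin and use it within three hours. Put 1 µM DiOC6 and 2 µg/mL Hoechst straight into it, so that no rinse is needed.
3. Set the wall shear rate γ to 100 s⁻¹ using Q = γwh²/6, where w is channel width and h is height. Dimensions in millimeters give Q in µL/s. Guidance is less reliable at 200 s⁻¹, and downstream rolling takes over at 300–500 s⁻¹.
4. Load enough for thirty minutes plus dead volume. Let thrombi develop for about ten minutes, then record for twenty with the blood still running at that rate.
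5. Segment the thrombi repeatedly to follow their advancing edges.
6. Inspect tracks and speed distributions to separate crawling from rolling. For crawlers, measure speed, the angle of each step to the flow, and distance from cell center to the nearest thrombus edge.
7. For each donor, generate as many random tracks as real ones, matched in length and speed and starting at random points in the same field. Compare their distances with the real ones.

Expect upstream bias and closer proximity than chance in most healthy donors, though individual cells often wander. If direction is missing, check blood flow, shear and thrombus growth first. Run washout separately as a negative control and measure how much it slows your cells, because evidence on the size of that effect is limited.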